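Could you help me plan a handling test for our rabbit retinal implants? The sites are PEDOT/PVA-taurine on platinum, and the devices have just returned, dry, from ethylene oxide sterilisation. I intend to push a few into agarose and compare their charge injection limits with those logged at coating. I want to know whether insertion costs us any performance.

Drying and ethylene oxide probably lower this coating's injection limit, even with storage capacity apparently intact, so your comparison could blame insertion for an earlier loss. Evidence is scant, so measure your own devices.

First rehydrate the aerated test implants fully. Using balanced biphasic pulses of the logged width, find the current that brings end-cathodic voltage minus access voltage to −0.6 V against Ag/AgCl. Multiply by phase width and divide by geometric area. Make this your pre-implant reference, and judge the readings in agarose and after withdrawal against it.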